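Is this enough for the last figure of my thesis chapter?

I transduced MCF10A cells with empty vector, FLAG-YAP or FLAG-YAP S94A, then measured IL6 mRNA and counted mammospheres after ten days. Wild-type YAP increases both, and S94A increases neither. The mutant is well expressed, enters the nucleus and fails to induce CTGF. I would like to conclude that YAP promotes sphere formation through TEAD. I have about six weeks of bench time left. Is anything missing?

Best answer: Spend those weeks knocking down TEAD under wild-type YAP, because your conclusion could reverse. S94A also weakens association with serum response factor (SRF). In basal-type mammary cells, it can abolish IL6 induction and sphere formation even though lowering TEAD enhances both. None of your controls shows that the mutation affects TEAD alone.

1. Measure the TEAD paralogs and target the expressed ones together. Stable shRNA against TEAD1, TEAD3 and TEAD4 is a reasonable starting point.

2. Cross vector and wild-type YAP with control and TEAD shRNA, adding an SRF shRNA pair if you can. Avoid hyperactive YAP, whose anchorage-independent growth can distort sphere counts.

3. Make sure CYR61 and ANKRD1 go down. If they persist, the test is uninformative. CTGF answers to both TEAD and SRF, so it cannot serve here.

4. Separately for IL6 and spheres, compute (YAP − vector under TEAD shRNA)/(YAP − vector under control shRNA). Examine the raw values for baseline changes. A value close to zero in healthy cells supports your claim. About one or more argues against it, and anything between suggests partial dependence or incomplete knockdown.

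5. Restore shRNA-resistant TEAD to check specificity. Versions unable to bind DNA or YAP will help show whether any effect involves the transcriptional complex, and the answer may differ between your readouts.

6. If TEAD proves dispensable, seek another partner. Look for enriched transcription factor target sets among genes induced within hours of YAP activation, and deplete each candidate. Then ask whether S94A weakens its binding and whether its depletion lowers YAP occupancy at target promoters.

Evidence for the SRF mechanism is thin and confined to basal-type mammary cells, so let your own SRF knockdown test it. Also, shRNA leaves some TEAD behind, and co-immunoprecipitation cannot prove direct contact. For now, your chapter can say that the region around serine 94 is required.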